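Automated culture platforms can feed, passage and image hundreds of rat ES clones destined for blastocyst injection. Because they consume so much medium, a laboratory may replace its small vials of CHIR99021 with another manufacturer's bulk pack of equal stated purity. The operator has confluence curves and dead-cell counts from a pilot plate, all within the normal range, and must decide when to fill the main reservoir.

The reservoir should wait for karyotypes. A different manufacturer's CHIR99021 can double aneuploidy or worse within about three passages while imaging shows nothing amiss. How often this happens is unknown, so test directly. Keep valuable clones on the established product, and run one karyotyped thaw in both products through separate fluid paths for at least three passages. Score about 55 G-banded metaphases from each. Change over only if euploidy meets the injection requirement and the confidence interval for the difference excludes an unacceptable loss. Until then, earlier aneuploidy rates cannot be assumed to apply.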